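Fly geneticists size PCR products to sort useful deletions from harmless transposon excisions. The sorting assumes that every mutant has lost a noticeable piece nearby. Yet some lack the protein with their exons intact, possibly owing to a slight regulatory change farther off, and only another kind of test rescues them. Define success by its commonest appearance, and you reject its rarer forms.

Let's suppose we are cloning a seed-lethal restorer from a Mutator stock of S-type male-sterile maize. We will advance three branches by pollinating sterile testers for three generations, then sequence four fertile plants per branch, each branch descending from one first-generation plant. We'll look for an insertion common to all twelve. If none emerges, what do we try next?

Before adding plants, ask what our rule forbids. It allows no exceptions, and when a true case can be exceptional, that guarantees occasional false rejections. Universal presence serves as our expected band shift, and the causal insertion is the mutant in the discard pile. More plants would only give it more chances to fail.

The flies can't tell us why exceptions occur, or how they cluster. In this maize, new restorers arise at many loci, and each cross selects them because unrestored pollen doesn't function. A plant founded on a new restorer passes it down, so an entire fertile branch may lack our insertion.

Return to the lists, then, and keep insertions present in most plants. Ten of twelve suits independent absences, but count four absences filling one branch as a single possible event. Confirm them by PCR, and cross those plants with S-cytoplasm heterozygotes for the original restorer. If about half the kernels are defective, the candidate is in trouble. If they are normal, keep it and set that branch aside.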